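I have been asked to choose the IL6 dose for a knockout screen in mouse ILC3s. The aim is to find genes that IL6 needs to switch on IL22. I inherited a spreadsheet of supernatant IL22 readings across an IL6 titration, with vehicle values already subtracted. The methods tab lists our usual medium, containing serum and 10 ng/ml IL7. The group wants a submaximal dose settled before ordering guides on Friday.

Before choosing, I need to know what drove this curve. Every well contained IL7, which can strengthen the response to IL6 while producing little IL22 alone. Vehicle subtraction leaves that cooperation in the numbers. I could choose a dose that barely works unaided, then mistake IL7 signaling genes for parts of the IL6 pathway. The spreadsheet cannot resolve this, and synergy known only from a lymphoma line may not apply to ILC3s. I need a pilot.

1. I will wash the cells well and use IL7-free medium for resuspension and all dilutions.
2. I will run IL6 at 0, 1, 10 and 50 ng/ml, both without IL7 and with 10 ng/ml. Adding a 10 ng/ml IL23 control to each arm makes 40 wells in quadruplicate. If cells run short, an extra dose goes before the IL7-free arm does.
3. After 24 hours, I will record IL22 and viable cell number for each well.
4. For each dose, I will calculate A = IL6 alone − vehicle and B = both cytokines − IL7 alone. A positive B − A that repeats across independent preparations means the response is more than additive.
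5. I will redo this per viable cell and inspect the IL23 response without IL7, because dying cells could produce the same pattern.
6. If withdrawal harms them, I will shorten the assay or find the minimum IL7 that preserves viability, labeling the response as conditional on it.

Washing may leave earlier priming intact, and a negative at one day does not exclude enhancement at two.

If A is large enough to screen, I will choose a submaximal dose from the IL7-free curve. Otherwise, I will tell the group that we would be screening the combined response, and that hits will need follow-up before we assign them to IL6.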